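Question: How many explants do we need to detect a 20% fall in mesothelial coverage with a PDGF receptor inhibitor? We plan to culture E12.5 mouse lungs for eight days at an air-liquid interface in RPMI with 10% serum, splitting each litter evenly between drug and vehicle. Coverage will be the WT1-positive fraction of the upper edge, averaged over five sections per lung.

Best answer: Litter differences usually head the list of concerns, but splitting every litter balances them.

Your calculation does, however, borrow its definition of normal from tissue that was never cultured. When a stain stops tracking its cell type in a new setting, replication just measures the wrong thing more precisely. Your vehicle lungs could appear denuded, and a significant difference could reflect WT1 expression with no change in coverage.

After about a week in this system, WT1 doesn't reliably outline the mesothelium, even on the air-facing edge of controls. Neither does ALDH1A2. Nobody knows why, or what becomes of the cells.

Before choosing a number, stain independent day-eight controls together with E14.5 lung sections. Use their variance for a power calculation only if the outline is reproducible. Otherwise, don't calculate coverage. Run a time course from explantation to see whether an earlier endpoint holds, or validate a lineage label, and size the experiment on that.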